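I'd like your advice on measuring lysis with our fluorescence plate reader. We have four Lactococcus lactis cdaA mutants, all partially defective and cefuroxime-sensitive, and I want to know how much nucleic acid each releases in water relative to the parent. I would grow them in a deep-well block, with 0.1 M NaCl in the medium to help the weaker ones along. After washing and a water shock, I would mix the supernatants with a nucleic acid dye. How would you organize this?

Take the NaCl out of the main cultures before arranging anything else. Growth with salt makes these mutants less likely to burst in water, even when the salt has been washed away. Because less nucleic acid actually leaves the cells, a plate reader will understate the defect just as a gel would.

1. Fill the block with unsalted glucose-yeast extract broth, made up per liter with 13.3 g glucose, 13.3 g yeast extract and 10 mL of 0.1 M K2HPO4. Give the parent and each mutant several wells started from separate colonies.
2. Set up a distinct group of wells with 0.1 M NaCl added. These are your rescue controls.
3. Incubate at 30°C without agitation. Harvest each strain as it reaches an OD600 close to 0.5, allowing slower ones more time. Record the density and pellet 1.5 mL.
4. Wash first in phosphate buffer (0.1 M K2HPO4, pH 6.5, plus 10 mM MgSO4) and then in a 1:10 dilution of that buffer. Store the liquid from both washes.
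5. Resuspend the cells in 100 µL of pure water and centrifuge no more than a minute later. A multichannel pipette helps keep the exposure uniform.
6. Transfer 20 µL of supernatant to a black plate, avoiding the pellet, and add the dye according to its instructions. Include water blanks, a nucleic acid standard series and a sample of deliberately disrupted cells.
7. Read the fluorescence, diluting any sample that exceeds the linear range. If all the supernatants read near the blank, use the disrupted sample to verify detection and examine the washes for material lost early.
8. Subtract the blank, correct for any dilution and divide by the harvest OD600.

Plot the salted wells separately as evidence of rescue, and report each mutant's defect by comparing its unsalted wells with those of the parent.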